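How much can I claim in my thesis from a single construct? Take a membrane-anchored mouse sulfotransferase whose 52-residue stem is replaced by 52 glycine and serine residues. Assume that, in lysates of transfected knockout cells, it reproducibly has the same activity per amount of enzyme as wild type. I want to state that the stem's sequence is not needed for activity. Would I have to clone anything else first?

No, that construct would be sufficient.

More cloning becomes necessary when a same-size replacement underperforms and someone wants to blame the lost sequence. The linker may be at fault instead. Overexpressed human FUT8 has about half its usual activity with a same-size glycine-serine linker, but all of it with one about half the size. A deficit is therefore a reason to try other lengths and go by the best.

In your case, the replacement already equals wild type. You have no deficit to explain, and one full rescue shows that the enzyme can work without the native sequence. Even if a shorter linker did badly, it would not undo that finding.

Write it up in the normal way.

1. Give the boundaries of the replacement, so that readers can see that the whole stem is gone and the anchor and catalytic domain remain.
2. Present the construct alongside wild type and empty vector from three independent transfections, with the assay in its linear range.
3. Show the blot used to measure enzyme amount, and count clipped forms along with the full-length band.
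4. For each lysate, subtract the empty-vector rate and divide by the amount of enzyme. Divide that value by the wild-type value from the same transfection.
5. Plot the individual ratios so that their agreement is visible.
6. Word the claim around activity, since that is what you measured. Turnover, location and binding to partners are separate questions with their own assays.

Keep the 52-residue linker and state that the native stem sequence is not required for sulfotransferase activity under your expression and assay conditions.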